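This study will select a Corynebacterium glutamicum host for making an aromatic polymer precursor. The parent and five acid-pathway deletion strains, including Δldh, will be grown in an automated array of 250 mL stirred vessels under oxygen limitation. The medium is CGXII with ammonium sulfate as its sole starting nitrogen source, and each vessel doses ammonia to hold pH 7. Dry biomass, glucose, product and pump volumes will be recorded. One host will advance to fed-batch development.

No strain will be excluded on growth alone. In urea-free medium, Δldh may reach only half the parent's biomass, yet urea can close that gap. Ammonia dosing follows acid production, so a low-acid strain receives less nitrogen. Urea also supplies CO2, which may help regenerate NAD+ through succinate formation.

1. Parent and mutants will be run in replicate with and without 5 g/L filter-sterilised urea, keeping the ammonium sulfate. Agitation, aeration and volume will be identical, with acid available for an early pH rise.
2. We will report ammonia delivered, residual ammonium, organic acids and amino acids for both media.
3. Strains will be shortlisted by titre divided by dry biomass at a common time, with absolute titre checked alongside.
4. The leading candidate, once its growth is restored, will face the parent in fed-batch in the same restoring medium. Titre, yield and volumetric productivity will decide.

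Evidence for rescue is limited to Δldh in one background with one product, and the mechanism is unproven. We will therefore interpret poor growth only after seeing our own urea comparison.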